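Bright rings with dark centres invite a quick conclusion: these antibody-stained clumps of huntingtin protein must be hollow. A second antibody, however, can light up the middles. The first one's recognition site is probably less available there, for unknown reasons. What a binding reagent measures is the part of its target that it can reach.

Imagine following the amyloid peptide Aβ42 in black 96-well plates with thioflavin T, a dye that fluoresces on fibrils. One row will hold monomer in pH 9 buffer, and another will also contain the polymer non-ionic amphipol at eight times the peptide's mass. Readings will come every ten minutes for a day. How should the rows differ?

The dye corresponds to the first antibody, and fibrils grown among polymer to the dark centres. If their surfaces are obstructed, that row will understate its contents and advertise a potent inhibitor.

Expect a strong rise without amphipol and a slight one with it, although both rows may be full of fibrils. Polymer coating is the possible explanation. Knowing the order of mixing matters, because the same amphipol keeps the peptide fibril-free when it captures oligomers previously assembled in detergent, with a nearly indistinguishable trace.

Here the second opinion should come from a method that needs no specific binding site. At 24 hours, dilute samples from both rows to about 15 µM and compare several fields by negative-stain electron microscopy. Abundant fibrils in the dim row mean that the dye is under-reporting.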